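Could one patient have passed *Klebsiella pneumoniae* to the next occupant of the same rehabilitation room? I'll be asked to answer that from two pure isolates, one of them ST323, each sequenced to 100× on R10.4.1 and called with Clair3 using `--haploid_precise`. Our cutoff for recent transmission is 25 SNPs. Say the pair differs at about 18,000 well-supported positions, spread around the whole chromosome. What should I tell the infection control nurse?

I know that this option can cost real SNPs in ST323, because Clair3 treats some as heterozygous and they are then filtered out unannounced. That matters for a pair sitting near the cutoff, where a few sites decide the answer. For such a pair I would want PACU or BCFtools to check the apparent reference bases, an Illumina-validated workflow, and polished assemblies as a cross-check, since mapping isn't always right.

This pair would be 18,000 SNPs apart, which is 720 times our cutoff. Losing a variant carried by just one isolate hides a difference, so recovering it would push them further apart. Losing a shared variant from only one file could create a false difference, but even several dozen of those would leave the distance close to 18,000. The differences also span the chromosome, so one recombined segment cannot account for them.

No rescued site could change the conclusion. I'll use the Clair3 result as it is and tell the nurse that these two isolates are not linked by recent transmission.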